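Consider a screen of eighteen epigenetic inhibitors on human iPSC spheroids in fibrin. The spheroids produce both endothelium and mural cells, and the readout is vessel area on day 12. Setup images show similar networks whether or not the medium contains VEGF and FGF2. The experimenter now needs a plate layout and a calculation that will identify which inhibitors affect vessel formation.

Start with how the area is produced. Basal networks assemble initially within spheroids and reach area B. Supplemented networks sprout outward more and reach area S.

An inhibitor leaves fractions b and s of those areas, so treated wells measure bB and sS. The setup images establish that B ≈ S, but that relation contains neither b nor s. Because the routes differ, s can approach zero while b stays near one. Any single medium, including an intermediate dose, reveals only its own fraction.

Both fractions must therefore be measured. On one plate, treat from day 2 to day 12 with and without 50 ng/mL VEGF plus 20 ng/mL FGF2, and calculate:

b = treated basal area / basal vehicle area

s = treated supplemented area / supplemented vehicle area

Accept a hit when either ratio falls outside its controls' variability. Inspect branches, sheets and rounded cells too, since area can conceal them. Establish medium dependence through the compound-by-medium interaction across independent differentiations.

The premise has limited testing across lines, so verify extra sprouting with supplements around day 6.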